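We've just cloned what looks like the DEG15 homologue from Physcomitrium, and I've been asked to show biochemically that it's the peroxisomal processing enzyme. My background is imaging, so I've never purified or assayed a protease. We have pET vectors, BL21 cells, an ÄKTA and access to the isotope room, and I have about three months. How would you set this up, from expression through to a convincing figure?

I'd aim to show that purified DEG15 cuts the PTS2 precursors of both thiolase and citrate synthase at the correct site, while a catalytic mutant purified identically does nothing. That control rules out bacterial proteases. Malate dehydrogenase only shows proteolytic activity, since even unrelated proteases can cut it correctly in vitro.

1. In weeks 1 to 3, make His-tagged wild type and a catalytic serine to alanine mutant, locating the residue by alignment with Arabidopsis DEG15. Clone moss PTS2 thiolase, citrate synthase and malate dehydrogenase, plus versions lacking the presequence as size markers. Request DEG15 dimer purified from watermelon as a positive control.

2. In weeks 3 to 5, test 50 mL BL21(DE3) cultures, inducing at OD600 0.6 with 0.2 mM IPTG overnight at 16°C. If the protein is insoluble, switch to an MBP fusion.

3. In weeks 5 to 7, purify from two litres on nickel in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol, washing with 30 mM imidazole and eluting with 250 mM. Follow with Superdex 200. Work cold, omit protease inhibitors, and purify the mutant first to avoid carryover. Keep each peak separate, since oligomeric state can affect specificity. DEG15 can digest itself, so assay it fresh and freeze the rest in small aliquots.

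4. In weeks 5 to 9, make sulfur-35 methionine labelled substrates by coupled transcription and translation. Start with 2 µL of translation and 1 µg of enzyme in 20 µL of 50 mM HEPES pH 8 and 1 mM DTT at 25°C. Try 0, 1 and 5 mM calcium, which favours the processing dimer in watermelon. Sample from 15 minutes to overnight, then run gels and phosphorimage.

5. Use the remaining weeks to repeat with an independent prep and map the cut by Edman sequencing or mass spectrometry, using bacterially expressed precursor.

The figure should show protein purity, thiolase and citrate synthase time courses beside the mature markers, the inactive mutant, an uncut PTS1 protein and the mapped junction.

Proving that it does this job in moss takes a knockout that accumulates precursor, so start one now, along with localisation imaging. Those also give you a fallback, since even soluble DEG15 from bacteria may act only as a general protease, despite added calcium and calmodulin. The moss enzyme may differ, but if it cuts only malate dehydrogenase, complement the knockout and blot for restored processing.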